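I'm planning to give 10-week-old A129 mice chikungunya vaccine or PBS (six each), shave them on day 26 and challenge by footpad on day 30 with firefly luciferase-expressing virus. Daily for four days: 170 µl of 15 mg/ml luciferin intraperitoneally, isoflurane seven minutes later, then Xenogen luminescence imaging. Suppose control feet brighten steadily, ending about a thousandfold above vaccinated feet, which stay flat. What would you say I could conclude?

The signal begins with viral RNA being expressed in infected foot cells. Luciferase stays in those cells and turns over within hours, so steadily rising light indicates continuing, expanding viral expression. The reporter can be deleted during replication, leaving dark virus, but to explain the difference this would have to happen almost immediately and completely in vaccinated mice alone. Both groups receive the same stock, and immunity to chikungunya antigens gives no particular advantage to losing luciferase, so that is unlikely.

Luciferin must then travel from peritoneum to blood to foot, with some cleared by the kidneys along the way. The 2.55 mg dose is roughly 100 to 130 mg/kg, a workable amount. An injection into gut or fat could leave one session dim, and imaging shortly after seven minutes may precede the peak. Inflamed control feet could also receive more substrate through leaky vessels. These effects might plausibly shift readings severalfold, but could not reasonably sustain a thousandfold separation or keep six mice flat for four days.

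The photons must finally escape the tissue and reach the camera. Shaving can provoke pigmented regrowth that absorbs light, but the footpad is thin and essentially hairless, and both groups are treated alike. Swelling would, if anything, absorb more light in controls. What is left out of the final number is free virus, infection outside the measured region, and expression below background. If vaccinated feet sit at background, the ratio reflects the detection floor and may understate the suppression.

The result would therefore show that vaccination strongly suppresses chikungunya replication at the challenge site over the four days, 30 days after immunisation, even without type I interferon signalling. The thousandfold figure describes reporter light and need not equal the reduction in infectious titre. Claims of sterilising immunity or absent dissemination would require separate measurements, such as virus in blood and tissues.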